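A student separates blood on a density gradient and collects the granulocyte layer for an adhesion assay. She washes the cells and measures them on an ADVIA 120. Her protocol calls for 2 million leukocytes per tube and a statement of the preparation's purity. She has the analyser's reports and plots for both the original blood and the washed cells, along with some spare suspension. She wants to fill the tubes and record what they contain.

**Can she take purity from the suspension's automated differential?**

No. This analyser classifies cells by myeloperoxidase, which neutrophils release during even careful separation. Some then stain weakly enough to be called monocytes, so a very pure preparation can look contaminated. The original blood's differential is no substitute, because the gradient deliberately changes the mixture.

**How should she fill and describe the tubes?**

She should use the baso channel's total, since its nuclear measurements are unaffected. Volume equals cells wanted divided by concentration, so 5 million per mL would require 0.4 mL. She should then obtain fractions from a stained cytospin or flow cytometry with lineage markers, multiply each by 2 million and record the method. Flow estimates a small monocyte fraction more precisely.

**How can she check whether her cells are affected?**

No dependable misclassification rate is available, so she should compare her two sets of plots. Neutrophils moving left on the peroxidase plot while holding their baso position indicate degranulation. The baso polymorphonuclear fraction should roughly equal her independently counted neutrophils plus eosinophils.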